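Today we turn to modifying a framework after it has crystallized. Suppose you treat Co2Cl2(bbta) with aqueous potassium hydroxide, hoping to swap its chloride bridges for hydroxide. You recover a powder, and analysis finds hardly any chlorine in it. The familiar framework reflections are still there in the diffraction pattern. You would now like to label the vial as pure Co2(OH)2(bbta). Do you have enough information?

Chloride loss and surviving reflections can both come from a mixture. KOH may destroy some framework, leaving significant Co(OH)2, while the remainder still diffracts. So supply hydroxide gently, from a large reservoir of weak base. Give fresh chloride material three 24-hour soaks at room temperature in 1 M aqueous ammonia, using a new milliliter per milligram each time, and then wash thoroughly with water. Hydroxide stays at a few millimolar while the solution changes remove chloride. Not every laboratory finds the same behavior, so search your own pattern for Co(OH)2 and check for low carbon and nitrogen.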